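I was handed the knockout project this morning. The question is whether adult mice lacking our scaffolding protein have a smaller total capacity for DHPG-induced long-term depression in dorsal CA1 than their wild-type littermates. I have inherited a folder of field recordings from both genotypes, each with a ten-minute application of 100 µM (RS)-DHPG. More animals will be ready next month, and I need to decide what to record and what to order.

The word that matters is capacity. In adult rat dorsal CA1, 100 µM gives only about half the available LTD, and the plateau takes about 1 mM. If mice are similar, a knockout that merely needs more agonist would look as though it had a lower ceiling. The rat evidence is thin and may not transfer, so I must find the plateau in each genotype.

First, I will give separate slices vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM for ten minutes. If I could afford only one concentration, I would pick 1 mM, though that alone cannot prove a maximum.

That changes my order, since 20 ml at 1 mM takes about 3.7 mg. Using a 10 mM aqueous stock would dilute the saline by 10%, so I will dissolve the powder freshly in saline and check the pH.

Next, I will cut every brain the same way and keep only the first few complete dorsal slices, because position and cutting method both affect LTD. Temperature, CA3 removal and GABA-A and NMDA receptor blockade will be identical throughout.

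Before the drug and 40 minutes into washout, I will stimulate at one to ten times threshold and fit a line to field EPSP slope against fibre volley amplitude. This allows for changes in fibre recruitment. My measure is LTD (%) = 100 × (1 − gradient after / gradient before).

Then I will fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. One extra sum-of-squares F test will compare the genotypes' maxima, and another their EC50 values.

Finally, I will believe a ceiling only if 1 and 3 mM agree and its confidence interval is narrow. Selectivity up there is unverified, so I also need steady volleys and prevention by mGlu1 and mGlu5 antagonists together.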